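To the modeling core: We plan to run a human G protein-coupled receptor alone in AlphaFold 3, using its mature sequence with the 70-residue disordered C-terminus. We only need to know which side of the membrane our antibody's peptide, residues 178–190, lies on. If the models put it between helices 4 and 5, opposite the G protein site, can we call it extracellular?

Reply: Your input contains a flexible piece that could replace an absent partner, and systems that supply their own partner can look stimulated when nothing was added. AlphaFold 3 can tuck a receptor's tail into the intracellular cavity, probably favoring open helices. Anyone interpreting that opening should first predict again without the tail.

For this to mislead you, however, your answer would have to depend on cavity width. The segment joining helices 4 and 5 is the second extracellular loop in open and closed receptors alike. Submit the sequence as planned, and if the peptide falls there between confidently modeled helices, call it extracellular.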